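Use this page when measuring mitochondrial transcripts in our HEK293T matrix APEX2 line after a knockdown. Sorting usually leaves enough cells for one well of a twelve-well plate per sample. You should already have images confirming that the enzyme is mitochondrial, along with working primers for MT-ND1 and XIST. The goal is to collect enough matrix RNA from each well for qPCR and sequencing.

1. **Give cells 5 mM biotin-aniline for 30 minutes at 37°C.** The familiar 0.5 mM recovers less RNA, and the stronger probe alone is well tolerated. Never substitute 5 mM biotin-phenol, which looks better on protein blots but collects more off-target RNA.
2. **Pulse with 1 mM peroxide for 10 seconds.** Brief labeling costs little yield, at least with the L242F variant.
3. **Wash three times in 10 mM ascorbate, 10 mM azide and 5 mM Trolox.** This stops labeling.
4. **Extract straight away, digest DNA and bind to streptavidin.** The complete reaction harms cells, so they cannot wait.
5. **Calculate percent recovery as 100 × k × 2^(Ct_input − Ct_enriched).** With equal cDNA fractions, k = (input mass reverse transcribed ÷ pulldown RNA mass) ÷ fraction of eluate reverse transcribed. This corrects for unequal sampling.
6. **Include a 0.5 mM well on your first run.** Direct dose evidence is limited to L242F. Retain 5 mM if MT-ND1 recovery improves and the MT-ND1/XIST recovery ratio is maintained.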